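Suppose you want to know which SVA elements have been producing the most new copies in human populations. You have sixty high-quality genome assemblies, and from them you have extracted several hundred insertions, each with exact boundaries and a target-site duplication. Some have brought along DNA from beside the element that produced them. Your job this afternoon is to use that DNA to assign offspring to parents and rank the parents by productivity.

Your ranking depends on which offspring you can recognize. If you demand thirty bases and one genomic hit, you overlook parents that pass on very little flank. A real transduction can be about nine bases long, often just the parent's own target-site duplication. You also penalize prolific parents, because their offspring in the reference create extra hits.

So keep everything other than poly(A) between the element and its downstream duplication, ignoring isolated tail substitutions. When that piece is short, choose candidate parents by subfamily and shared variants, and align the whole insertion to them with their flanks. The extra bases must match what immediately follows the parent's tail, beginning with its duplication. Try unrelated SVA flanks too, since the false-positive rate is not established. Leave unmatched pieces unresolved.

When a long piece hits several loci, inspect them. Set aside hits followed by poly(A) or enclosed with an SVA in one duplication pair, because those are probably siblings. The origin lacks these marks and is usually present in chimpanzee.

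Now count offspring per origin, and show me the ranking with and without the short assignments.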